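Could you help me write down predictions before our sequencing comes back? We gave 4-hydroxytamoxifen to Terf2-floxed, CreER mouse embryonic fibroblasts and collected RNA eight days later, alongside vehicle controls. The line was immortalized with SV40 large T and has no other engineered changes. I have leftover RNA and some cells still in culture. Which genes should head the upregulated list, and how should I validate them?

These profiles arise from days of damage signaling at many unprotected chromosome ends. Large T inhibits p53 enough to immortalize cells, but that restraint need not hold under such a load. Predicting flat p53 targets could therefore miss one of your strongest hits.

First, confirm that Trp53 is intact. If so, predict Cdkn1a near the top, a clear rise in the p53 target set, and halted proliferation. Put Mdm2 down as increased too, with less certainty about how much.

Next, use the leftover RNA for quantitative PCR against vehicle controls. The evidence is too narrow to supply a fold change for your line. Blot for loss of TRF2 and its partner RAP1, and plate a colony assay, since cells that escape deletion can take over and weaken the signal.

When the reads arrive, rank genes by their signed test statistic and test the Hallmark p53 set and a senescence set for enrichment. Look for Mdm2 and Gdf15 accompanying Cdkn1a, which has other regulators. Do this before explaining any unchanged gene by p53 inactivation.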